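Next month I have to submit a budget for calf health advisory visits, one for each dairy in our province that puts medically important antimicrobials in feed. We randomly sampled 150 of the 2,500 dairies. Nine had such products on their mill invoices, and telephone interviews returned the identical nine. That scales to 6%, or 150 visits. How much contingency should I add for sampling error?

Premixes that veterinarians sell directly are absent from mill invoices and easily left out of interviews, so identical lists can share the same omissions. You might be funding only half the visits needed, and a sampling margin does not correct that bias.

Because the shortfall is poorly established, measure yours. Get prescriptions and sales from every clinic serving the sampled dairies, and determine which prescriptions were filled, and where. Recount farms with any purchase or reported use, divide by 150, and multiply that proportion and its confidence limits by 2,500. Meanwhile, describe nine as a minimum.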